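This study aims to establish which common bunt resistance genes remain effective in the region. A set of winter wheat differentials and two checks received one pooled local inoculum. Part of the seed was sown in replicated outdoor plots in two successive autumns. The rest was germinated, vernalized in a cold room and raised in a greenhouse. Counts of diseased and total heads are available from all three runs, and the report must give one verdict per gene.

Incidence will be computed as 100 × bunted heads / total heads, separately for each run. Only field data will determine verdicts. Averaging in the greenhouse run could condemn effective genes, since extended chilling and indoor growth can lift a field-resistant line past the threshold.

Genes will be classified as follows:

- A gene above 10% in both field seasons is overcome.
- A gene at or below 10% in both is effective, provided the susceptible check reached about 50%.
- A gene with borderline or discordant seasons requires another field trial.
- A gene failing only under glass is retained for use in combinations and labeled possibly environment-sensitive.
- An indoor failure in a line that did not survive winter remains unresolved.

Evidence on which genes respond to the setting is limited, so a secondary table will pair indoor and outdoor verdicts for every line. Neither a high correlation nor normal checks will count as agreement, because both can occur while verdicts differ. No common adjustment will be fitted, and conclusions will cover this inoculum alone.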